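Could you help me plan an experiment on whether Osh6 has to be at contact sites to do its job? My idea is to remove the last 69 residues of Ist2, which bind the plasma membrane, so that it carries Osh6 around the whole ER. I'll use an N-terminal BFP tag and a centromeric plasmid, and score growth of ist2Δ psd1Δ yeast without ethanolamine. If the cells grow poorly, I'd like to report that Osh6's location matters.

That report could mistake a loss of working Ist2 for an effect of moving Osh6. Your construct, BFP-Ist2[1–877], can mislocalize and look aggregated in cells lacking Ist2, even with the native promoter and a low-copy plasmid. Experience with it is mixed across labs, so let your own images decide whether to use it.

1. Make three constructs under the native promoter: full-length Ist2, your truncation, and the truncation ending in a CAAX prenylation motif. CAAX restores normal localization by reattaching the tail to the plasma membrane, so it won't spread Osh6 over the ER. Use it as a localization control, since its ability to support transport isn't established.

2. Image several ist2Δ transformants of each, with an ER marker and the same settings. The truncation should follow the marker evenly, including around the nucleus. If it does, confirm that it is intact, for instance on an immunoblot. Without imaging, don't rely on it.

3. If you find clumps, weak signal or another location, redesign. I would first try changing the tag or cut point, or grafting the Osh6-binding region, residues 704–761, onto another ER protein. Those options are untested, so repeat the imaging. Make several grafts, as the region recruits poorly when placed next to the transmembrane domain in a long Ist2 tail.

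4. Test whether fluorescent Osh6 follows your construct onto the ER. Use the Δ736–743 binding mutant as the negative control, and keep this measurement separate from the growth test.

5. Preculture the ist2Δ psd1Δ strains with 2 mM ethanolamine, wash them, and compare growth without it. Include full-length Ist2 and the binding mutant.

Report poor growth as an effect of Osh6's location if the construct is intact, reaches the general ER and recruits Osh6 there. Otherwise, return to step 3.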